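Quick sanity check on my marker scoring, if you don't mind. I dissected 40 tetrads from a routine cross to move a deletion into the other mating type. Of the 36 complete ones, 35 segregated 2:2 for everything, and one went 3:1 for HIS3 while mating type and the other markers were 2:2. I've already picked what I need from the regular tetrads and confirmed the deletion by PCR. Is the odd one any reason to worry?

No, there is no reason to worry, and you can go ahead with the strains you picked. A single 3:1 tetrad with everything else segregating 2:2 is most likely a gene conversion, in which one allele is copied over the other during meiotic recombination. Yeast does this at up to a few percent of meioses at many loci, so one in 36 is unremarkable.

Normal segregation of mating type and the other markers argues against a false tetrad, and 35 regular tetrads make an extra HIS3 copy or an aneuploid parent very unlikely. If the ratio was three His+ to one His−, the other ordinary explanation is a few cells carried over from a neighbor during replica plating. If you are curious, streak the four spores to single colonies and retest them on medium lacking histidine. Carryover will resolve to 2:2, whereas a conversion will stay 3:1. Neither result would affect your chosen spores.

Just note the odd tetrad and leave it out of your stocks. If your PCR only detected the deletion junction, a reaction with primers inside the ORF is a cheap way to confirm that the wild-type copy is absent. Then freeze two independent segregants in 15% glycerol, so you can check that any later phenotype appears in both.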